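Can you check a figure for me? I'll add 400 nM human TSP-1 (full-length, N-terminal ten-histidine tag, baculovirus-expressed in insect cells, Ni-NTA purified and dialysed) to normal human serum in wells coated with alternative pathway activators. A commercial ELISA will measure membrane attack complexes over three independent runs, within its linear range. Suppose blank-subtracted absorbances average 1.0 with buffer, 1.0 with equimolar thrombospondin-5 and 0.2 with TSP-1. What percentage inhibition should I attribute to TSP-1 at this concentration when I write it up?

Let's start with what makes the colour. The antibody detects C5b-9 deposited in the well, so within the linear range, a fall from 1.0 to 0.2 means one fifth as much deposited complex. If TSP-1 did nothing, we would expect about 1.0, as we see with thrombospondin-5. That control also argues against a general effect of adding protein.

Could the histidine tag produce the fall? The alternative pathway needs magnesium, so we might suspect metal binding. But we have 0.4 µM tag, or 1.2 µM if the concentration refers to trimers, against roughly millimolar magnesium, which histidine binds poorly. That is about a thousandfold too little to deplete it. Dialysis should have removed the imidazole and free nickel, and trace nickel tends to support the alternative pathway convertase, which would push the signal upwards. A direct interaction between the tag and a complement protein is not strictly excluded, but we have no good reason to expect a short, largely uncharged peptide to remove 80% of the activity at this concentration.

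We should also ask whether the preparation could consume complement in solution, leaving less to deposit. Insect-cell glycans can bind mannose-binding lectin, but alternative pathway assays normally use magnesium-EGTA buffer, which shuts down that calcium-dependent route. Other contaminants or aggregates would have to exhaust much of the serum's activity during the assay, which is unlikely for a purified, soluble preparation. Measuring soluble activation products would be useful if we later wanted to establish the mechanism.

So we calculate (1 − 0.2/1.0) × 100 and get 80%. You can write that 400 nM recombinant His-tagged TSP-1 inhibited alternative pathway membrane attack complex deposition by 80% relative to buffer, while equimolar thrombospondin-5 had no effect. State the serum dilution and whether the molarity refers to monomer or trimer.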